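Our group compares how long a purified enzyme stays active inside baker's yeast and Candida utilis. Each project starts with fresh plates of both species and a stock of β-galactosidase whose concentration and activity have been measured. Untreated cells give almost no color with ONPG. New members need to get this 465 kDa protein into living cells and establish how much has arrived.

Use the cell-penetrating peptide Xfect on intact cells. Stripping the wall seems necessary for such bulky cargo, but it takes time, weakens the cells, and yields similar activity.

1. Grow cells in YPD and collect them below OD600 1, because early-log cells load better. Dilute and regrow overgrown cultures.
2. Wash and suspend at about 4 × 10⁷ cells/mL in 10 mM MES, pH 6.0, with no added salt. Take the most care here, since buffer has the greatest influence. In C. utilis, expect young cells in MES to give two to three times the activity of the standard PBS procedure.
3. Combine 4–5 µg of enzyme with Xfect for 30 minutes at room temperature so that complexes form. Prepare enzyme without peptide as a background control.
4. Add the mixtures to cells and allow about 60 minutes at 20–37°C for uptake.
5. Rinse away loose protein with PBS. Cells that must grow afterward need 30 minutes of recovery in YPD at 30°C.
6. Treat an aliquot with 1% trypsin in PBS for five minutes at 37°C, because rinsing leaves enzyme on the surface. Wash and lyse it.
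7. Assay with ONPG. Calculate OD420/(minutes × assay volume in mL × OD600) to normalize the signal, then convert it with a standard curve.
8. To confirm location, dip another aliquot in 50 mM citrate, pH 4.0, return it immediately to PBS, and image with a permeant fluorogenic substrate. The rim should dim while the interior stays bright. Titrate the substrate, since C. utilis can saturate images.

These settings were tuned for C. utilis, and strain coverage is thin. For each new strain, compare MES and PBS at early and mid-log phase, assaying free enzyme in both buffers to distinguish activity from delivery. Interior signal does not establish endosomal escape, so verify function in the intended compartment.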